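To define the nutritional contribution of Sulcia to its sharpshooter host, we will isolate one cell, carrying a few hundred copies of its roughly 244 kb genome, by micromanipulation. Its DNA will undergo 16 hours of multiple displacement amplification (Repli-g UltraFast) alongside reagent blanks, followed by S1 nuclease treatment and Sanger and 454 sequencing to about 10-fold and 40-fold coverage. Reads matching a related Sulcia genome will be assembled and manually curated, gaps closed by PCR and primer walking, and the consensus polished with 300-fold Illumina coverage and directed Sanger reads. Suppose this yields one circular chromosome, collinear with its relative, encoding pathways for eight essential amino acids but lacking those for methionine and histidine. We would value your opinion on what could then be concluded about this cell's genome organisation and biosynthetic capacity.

Your sequence comes from amplified DNA, so I would first consider whether chimeras or copying errors could survive into the consensus. Multiple displacement amplification does create false junctions, and S1 treatment will not remove them all. Nor would agreement between platforms cancel an error already present in their shared template. However, you start with a few hundred genome copies and use a proofreading polymerase. An artefact arising on one copy would have to outgrow the correct products of all the others at that locus. Individual errors should instead remain minority reads, which your coverage and curation can resolve. Random rearrangements would also disrupt collinearity, and would hardly remove two pathways cleanly while leaving a closed circle.

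The other concern is that selecting reads by their match to a relative could discard precisely the genes that distinguish your cell, making the genomes look artificially alike. That would matter in a draft. Here, a unique chromosomal segment would leave a gap or an unsupported join, and PCR and primer walking would recover it or expose the discrepancy. Several kilobases of biosynthetic genes are very unlikely to hide in a closed, polished assembly. A separate plasmid could escape the filter, but there is little reason to expect one carrying these pathways in Sulcia.

You could therefore conclude that this cell has a circular chromosome of about 244 kb, with gene order conserved relative to the other Sulcia, and the genetic capacity to make eight essential amino acids but not methionine or histidine. Those absences can be taken as real. This supports a role in supplying the eight to the host, although sequence alone does not measure their transfer. The remaining two must come from elsewhere, most plausibly the co-resident symbiont Baumannia, given how poor xylem sap is.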